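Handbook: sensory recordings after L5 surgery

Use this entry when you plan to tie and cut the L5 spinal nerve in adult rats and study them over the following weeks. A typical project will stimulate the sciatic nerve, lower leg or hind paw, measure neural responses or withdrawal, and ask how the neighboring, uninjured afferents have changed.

The original cut does not keep L5 disconnected. In adult Sprague Dawley rats of either sex, its axons grow around the ligature into the sciatic nerve, and the connection persists for at least ten weeks.

1. Check your time point. Sciatic stimulation activates a minority of L5 root filaments by two weeks and most by four, and axons arrive in the paw at three to four weeks. You must therefore account for L5 from two weeks for the sciatic nerve and leg, and from about three for the paw. First-week paw input belongs to spared afferents.

2. If you need to trace paw reinnervation, inject 10 µl of Fast DiI (5 mg/ml in DMSO) subcutaneously into the paw just after transection. Later, look for labeled L5 ganglion neurons. Absent label does not show disconnection, because it is common at three weeks, when the nerve already conducts.

3. At the endpoint, examine the ligature's ventral side under a dissecting microscope. The strand emerges just proximal to the suture and is easy to miss before it whitens.

4. Before calling L5 disconnected, confirm that sciatic stimulation activates the L4 dorsal root but not the L5 root. Make terminal recordings from 30–50 µm filaments across most of L5, because a small sample can miss the conducting ones. The L4 response proves that your stimulus works.

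5. To isolate spared input, free the stump and all regrowth and re-cut them at the original injury site just before recording. This abolishes evoked L5 responses. It also removes nearly all spontaneous L5 firing, which could affect dorsal horn excitability.

6. Report late withdrawal without naming the afferents responsible. Whether regenerated L5 fibers carry any of that signal is unsettled, and probing L4 territory does not guarantee their exclusion.

Attribute late responses solely to spared afferents only after passing step 4 or completing step 5.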